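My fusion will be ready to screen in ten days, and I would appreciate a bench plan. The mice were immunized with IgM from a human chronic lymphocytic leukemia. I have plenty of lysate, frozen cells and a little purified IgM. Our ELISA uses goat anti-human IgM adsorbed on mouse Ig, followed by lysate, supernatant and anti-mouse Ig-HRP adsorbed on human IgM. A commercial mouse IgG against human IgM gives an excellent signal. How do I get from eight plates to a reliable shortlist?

The most important change is to add a detector that cannot see IgM. Your coat may bind mouse IgM directly, probably because human and mouse μ chains share epitopes and the adsorbent was mainly IgG. Anti-mouse Ig could then report every IgM-secreting well as a hit. Adsorbing the conjugate on human IgM offers no protection against this.

1. Order protein G-HRP and a cross-adsorbed F(ab')2 anti-human IgM. You need the fragment because protein G binds intact goat IgG. An Fcγ-specific anti-mouse conjugate should also serve if it passes the controls below.
2. Before screening, run irrelevant mouse IgM and IgG through both formats at concentrations typical of supernatants, with and without lysate. Include uncoated, blocked wells. An IgM signal that requires the coat but no lysate means the coat is catching it.
3. Verify that the protein G format gives background with irrelevant IgM and stays positive with your commercial antibody.
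4. Screen every supernatant in both formats. Anti-mouse Ig is worth retaining because it is more sensitive across mouse subclasses.
5. Isotype the hits and repeat them without lysate. Shortlist those that need lysate and score with both detectors. Wells that score only with anti-mouse Ig may hold IgM or a weakly detected IgG, and the isotype tells you which.
6. If you want IgM antibodies too, test those wells on your purified antigen, coated directly without capture serum. The sandwich catches genuine and irrelevant IgMs alike, so it cannot sort them.
7. Confirm the shortlist on purified IgM and on IgM-positive and IgM-negative cells. A lysate-dependent antibody could still be recognizing a co-captured protein.

The evidence for this artifact is slim and qualitative, and the explanation rests on general immunochemistry. Antisera will differ, so repeat step 2 whenever you change lots.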